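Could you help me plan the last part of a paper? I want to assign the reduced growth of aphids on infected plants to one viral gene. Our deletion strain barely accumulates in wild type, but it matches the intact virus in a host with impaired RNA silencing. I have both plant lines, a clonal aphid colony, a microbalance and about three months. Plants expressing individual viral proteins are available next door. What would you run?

Most people would just weigh aphids on the impaired host, but that background can change why they grow badly. Feeding avoidance and toxicity look alike on a microbalance. I would do the following.

1. Cross the two host lines with mock, intact and deletion inoculations, and measure titers.
2. Weigh a minimum of 24 day-old nymphs per combination before and after five days, calculating ln(end weight/start weight)/5.
3. Rehouse them on healthy wild type and see whether their growth rate catches up with that of their rehoused mock controls.
4. Collect 12-hour electrical penetration graphs from around 15 additional adults per combination. Lower phloem ingestion plus recovery supports deterrence, whereas unreduced ingestion without recovery supports toxicity. Treat anything else as undecided.
5. Base your claim on what matches intact virus in wild type. If the rescued deletion strain matches, your gene is not an essential trigger. If intact virus acts differently only in the impaired host, report a latent activity.
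6. Test your neighbors' lines singly and in pairs, including any overlapping protein that the deletion truncates, because one viral protein can cancel another's effect.

Describe any toxicity as inferred, since these assays identify no toxin.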